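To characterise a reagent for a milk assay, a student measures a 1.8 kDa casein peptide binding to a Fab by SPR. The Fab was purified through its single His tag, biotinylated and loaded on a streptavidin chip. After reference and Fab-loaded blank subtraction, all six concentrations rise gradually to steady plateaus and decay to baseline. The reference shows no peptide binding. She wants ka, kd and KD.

**1. When can a global 1:1 fit mislead with a Fab and a small peptide?**

When Fab is held on an anti-His chip by one tag, antigen binding can apparently release some of it. Blanks lack antigen and miss that loss. Because Fab far outweighs the peptide, slight loss produces sagging association and negative tails that grow with concentration. Such curves need separate fits, with association cut before the downturn and dissociation given a free offset.

**2. Does that concern apply here?**

No, it does not. Her Fab is anchored through biotin and streptavidin, and its His tag served only for purification. The steady plateaus and return to baseline agree with a stable surface. Trimming would discard useful data, and free offsets would add needless parameters.

**3. How should she obtain the constants?**

She should fit the complete double-referenced curves globally to a 1:1 model, sharing ka, kd and Rmax, and calculate KD = kd/ka. After the usual inspection of residuals, she should report the values along with the Fab format and biotin capture.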